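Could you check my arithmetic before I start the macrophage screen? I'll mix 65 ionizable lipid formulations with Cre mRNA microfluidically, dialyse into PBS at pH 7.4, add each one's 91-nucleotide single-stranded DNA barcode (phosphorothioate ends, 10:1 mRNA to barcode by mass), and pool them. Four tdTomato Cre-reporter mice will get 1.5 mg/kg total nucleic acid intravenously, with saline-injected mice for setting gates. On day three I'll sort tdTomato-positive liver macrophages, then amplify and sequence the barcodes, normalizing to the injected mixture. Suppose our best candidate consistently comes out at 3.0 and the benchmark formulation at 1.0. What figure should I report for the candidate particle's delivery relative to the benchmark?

Dividing 3.0 by 1.0 is fine, provided each barcode travels with its own particle, so let me follow the order of steps. Nucleic acid gets packaged during mixing at acidic pH, when the ionizable lipid is positively charged. You add the barcodes after dialysis to pH 7.4, when the particles are already formed and nearly neutral. The DNA will therefore stay mostly free, and any that sticks loosely to a surface can swap particles once you pool them.

The Cre mRNA is encapsulated, so you can still get tdTomato-positive macrophages, but that won't tell you which formulation delivered it. The phosphorothioate ends may preserve enough free DNA to amplify. A consistent threefold difference could then reflect sequence-dependent stability, uptake or recovery, and normalizing to the input won't restore the link to a particle.

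Put each barcode in the acidic aqueous phase with the mRNA before mixing, confirm encapsulation, and include a naked barcode control. As the protocol stands, there is no relative delivery figure you can report, including threefold.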